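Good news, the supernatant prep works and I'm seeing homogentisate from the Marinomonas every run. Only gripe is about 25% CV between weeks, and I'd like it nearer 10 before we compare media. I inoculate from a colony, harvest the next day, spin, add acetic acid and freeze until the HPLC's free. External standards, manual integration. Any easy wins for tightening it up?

The easiest win is probably to standardise the inoculum and harvest. A colony grown until the next day gives a different growth stage each time, and homogentisate can peak briefly around the first visible browning, then fall while the broth is still darkening. A few hours either way could explain much of your scatter.

- Start a preculture from a fresh streak of one frozen stock, then dilute to a fixed OD600, say 0.02. Keep the medium batch, flask type, fill volume, temperature and shaking constant, since aeration affects both production and loss.
- Run one time course, sampling every few hours around first colour, since your Marinomonas may have a broader or differently timed peak. Harvest near the top, where the concentration changes slowly, and use colour onset (A400 of filtered supernatant) to find that stage each week. Record OD and pH at every harvest, and report both concentration and concentration per OD.
- Spin cold and acidify within a fixed few minutes, using a measured volume of acid. Check once that you reach about pH 3, because buffered marine media can take more than you'd expect.
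- Freeze single-use aliquots, at −80°C if possible, and keep storage times similar. Thaw cold, mix well and use a chilled autosampler.
- Make standards fresh in the same acid, or thaw single-use aliquots. A decaying stock shifts a whole week's results together.
- Use one saved integration method, with a written baseline rule for any peaks that need correcting.

To find where the scatter comes from, pool some acidified supernatant, freeze a batch of aliquots and inject one in duplicate with every run, alongside three independent cultures. If duplicate injections differ by more than 2 to 3%, look at the injector or integration. If they agree but the pool moves between weeks, suspect calibration, or storage if it falls steadily. If the pool holds within about 5% while the cultures vary, it's growth or harvest handling. I'd only add an internal standard if that points to volume or injection errors.

You needn't reach 10% before comparing media. Run every medium side by side in each of three or more weeks and treat week as a block in the analysis, so shared drift largely cancels. Take at least three time points bracketing first colour in each medium, since the media may peak at different times.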